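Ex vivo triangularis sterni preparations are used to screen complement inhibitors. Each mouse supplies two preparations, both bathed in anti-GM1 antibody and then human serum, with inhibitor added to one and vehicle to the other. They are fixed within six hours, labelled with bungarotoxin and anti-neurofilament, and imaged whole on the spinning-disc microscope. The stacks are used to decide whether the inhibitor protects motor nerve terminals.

1. Compare pilot injured and buffer-only preparations, and fix your criteria with reference images. Damaged neurofilament can break up yet remain in place, so software measuring its signal may count injured terminals as protected. Evidence for this is limited, so check your own preparation. If injury clears the stain, signal measurement is adequate.
2. Code the files and choose at least 100 endplates per preparation in the bungarotoxin channel, so that the nerve's appearance cannot influence selection.
3. Classify each terminal as normal (continuous, well-defined branches), fragmented (disconnected pieces or puncta) or absent (background only). Count even very bright fragments as injured, because accepting them can erase the inhibitor's entire effect.
4. Trace doubtful branches plane by plane, since projections can conceal gaps.
5. Calculate 100 × normal / (normal + fragmented + absent) as the primary outcome, and report all three categories. Compare preparations in pairs, because the mouse is the replicate.
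6. Verify that buffer-only tissue scores overwhelmingly normal and that a second blinded reader agrees, since dissection damage or overly strict scoring can mimic injury.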